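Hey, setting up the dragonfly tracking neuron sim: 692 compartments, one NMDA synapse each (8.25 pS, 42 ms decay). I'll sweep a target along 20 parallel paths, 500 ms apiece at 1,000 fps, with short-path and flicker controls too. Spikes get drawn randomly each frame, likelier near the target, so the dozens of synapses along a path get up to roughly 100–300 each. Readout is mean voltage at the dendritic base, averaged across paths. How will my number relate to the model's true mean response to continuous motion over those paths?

Your number should be a very close, unbiased estimate of the model's true mean over those paths.

The random spike draws could matter if a handful of events dominated each sweep, but you have thousands. A count of 100–300 fluctuates by roughly 6–10% at one synapse. Pooling dozens of independent synapses brings that to roughly 1–2% per path, and averaging 20 paths takes it to around half a percent or less. NMDA voltage dependence could amplify this somewhat, but your readout also averages over time, and the 42 ms decay smooths the 1 ms frames. Go ahead and use that mean as your continuous-motion response against the short-path and flicker controls.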